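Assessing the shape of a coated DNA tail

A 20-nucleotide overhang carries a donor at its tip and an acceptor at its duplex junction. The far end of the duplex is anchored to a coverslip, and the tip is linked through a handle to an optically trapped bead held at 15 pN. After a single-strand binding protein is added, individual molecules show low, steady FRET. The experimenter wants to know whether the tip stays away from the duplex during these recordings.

Begin by confirming from the force record that each molecule remained a single, intact tether under load. This supports the interpretation more than any additional label would.

With a free tip, low FRET can conceal looping, because the tip may meet the duplex at a site distant from the acceptor. Comparing acceptors a few base pairs apart is then necessary before claiming stable extension. In this arrangement, however, the trap pulls the tip away from the entire duplex. Drawing it back by 5 nm against 15 pN would cost 75 pN·nm, roughly 18 times the thermal energy, and a sustained return would also displace the bead. The junction acceptor is sufficient.

Proceed with the ordinary analysis. Subtract background, correct for leakage and detection differences, and discard frames after either dye bleaches. Verify that the acceptor is active, compare the bound signal with bare DNA at the same force, and check individual traces for steadiness. Report that the tip remains extended away from the duplex at 15 pN, stating the frame time.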